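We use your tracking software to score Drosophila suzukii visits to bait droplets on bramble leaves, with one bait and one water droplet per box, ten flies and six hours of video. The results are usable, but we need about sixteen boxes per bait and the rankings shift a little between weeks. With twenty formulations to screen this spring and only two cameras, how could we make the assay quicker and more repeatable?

I'd screen all twenty with fewer boxes and shorter recordings, saving full replication for the finalists.

1. Reanalyse your existing videos using only the first one, two and three hours. If two hours ranks the baits much as six does, you can fit in two or three sessions daily with fresh flies.
2. Film six to eight boxes per camera, checking against a hand count that tracking still works at that scale.
3. Include a reference bait under each camera in every session. Analyse counts with session as a block, which separates bait differences from changes in fly activity.
4. Give each formulation six boxes, spread across days and start times, then retest the best five with sixteen. With eight boxes per camera and two sessions daily, the first round takes about five days.
5. Standardise the flies, since hunger is a likely source of weekly drift. Try mated females aged five to seven days, starved for 16 hours with water, staggering food removal to match each session. Keep temperature, humidity, leaf age and bait age constant too.
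6. Replace the water droplet with plain agar (try 1 to 2%), providing drinking water separately. This may not steady the rankings, but water dries early and flies visit even plain gel, so weak baits can look good against water. Check the blank's own pull with a few boxes of agar against water.

If early counts don't predict the full result, perhaps because baits change as they dry, age the droplets off camera first. Finalists that keep swapping places are probably too close to matter, so choose between them on cost or rainfastness.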